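In static Vibrio cholerae cultures infected with a lytic phage, some biofilm-defective mutants form aggregates that wild type does not, although it also lyses. This happens in cells that cannot make the matrix polysaccharide VPS, and in norspermidine-signaling mutants that keep their matrix genes. The usual approach is to threshold brightfield images and count whatever is dark as biofilm, taking care not to miss any. Any aggregates that enter the mask would then be credited to the mutant as VPS-dependent biofilm. Whether this can hide a defect is unproven. Their distinct optical properties reportedly keep them out of at least one pipeline's masks, although that pipeline also uses a size filter to exclude them.

The aggregates do not need VPS, so a visible clump is not evidence of VPS-dependent biofilm. One unproven possibility is that polymers released by lysis push cells together. Released DNA or protein adhesins could instead stick them together.

By default, grow a VPS-null strain, such as ∆vpsL, with phage alongside your other strains, and use what it forms to define what should not count. A workable recipe, not known to be better than others, is to normalize local contrast, threshold, and then remove connected objects larger than 0.026 mm² from every well being compared. That area cap belongs to one setup, so set your own. Confirm the strain ranking with a readout that needs no segmentation, such as a matrix-gene luciferase reporter, which measures promoter activity rather than deposited matrix.

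To see whether you need the cap, image a few wells of wild type and the VPS-null strain with phage for the whole run. Score the images with and without the cap, and inspect the masks. If the uncapped null strain scores near zero relative to wild type, skip the cap. If it scores appreciably, set a cutoff between its aggregates and wild-type biofilms, switching to matrix labeling if no cutoff removes the aggregates while keeping those biofilms.

The aggregation occurs with at least one phage, at a very low starting dose, in 96-well cultures at 25 °C. With other phages, doses or species, allow for it and run the same control, using that species' own matrix-null strain. Do not carry the cap over unchecked, because some other Vibrios respond to cell lysate by forming millimeter-scale communities that it would discard.

Score your mutants only once the phage-treated VPS-null strain reads near zero and wild-type biofilm is still counted.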